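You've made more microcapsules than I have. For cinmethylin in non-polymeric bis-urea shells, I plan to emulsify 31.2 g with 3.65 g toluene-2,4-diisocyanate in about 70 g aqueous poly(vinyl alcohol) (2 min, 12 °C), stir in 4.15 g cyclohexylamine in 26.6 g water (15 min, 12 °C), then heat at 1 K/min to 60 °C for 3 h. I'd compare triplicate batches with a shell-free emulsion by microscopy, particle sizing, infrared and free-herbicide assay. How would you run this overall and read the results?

The quantities give about 21 mmol of diisocyanate and 42 mmol of amine, matching the two isocyanate groups and yielding roughly 7.8 g of bis-urea, or 20% of the particle mass. Cinmethylin is a poorly water-soluble liquid ether with no groups that consume isocyanate, so it suits the process.

Conventional encapsulation relies on an insoluble polymer film, whereas a monoamine gives a small molecule that might crystallise separately. However, this bis-urea hydrogen-bonds strongly and should be poorly soluble in both phases. Rapid formation in the cold favours fine solid deposited at or within the droplets. There is also plenty of it, enough for a wall roughly 0.15 µm thick on a 5 µm droplet. Loose needles are worth looking for, but are not the expected main product.

Hydrolysis could generate aromatic amines and then oligomers. To alter the shell substantially, it would have to consume a sizeable share of the isocyanate before capping. Two minutes at 12 °C, with the diisocyanate sheltered in oil, allows little reaction, and cyclohexylamine reacts orders of magnitude faster than water while partitioning readily into the droplets. Oligomers should therefore be minor.

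The plan can be run as written, with extraction ventilation for the sensitising diisocyanate, prompt and steady amine addition, and gentle stirring during heating. Infrared should show loss of the isocyanate band near 2270 cm⁻¹ and growth of urea bands around 1630 and 1560 cm⁻¹, although a formal polymer-free claim would need chromatography. Microscopy should show discrete particles near the original droplet size that retain their shape on drying, while the control coalesces. Free herbicide should be measured by a brief, timed extraction alongside total recovery, since aqueous concentrations may saturate in both samples and strong solvents will empty the capsules. The likeliest result is successful encapsulation in predominantly bis-urea, with markedly less readily extractable cinmethylin than in the emulsion.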